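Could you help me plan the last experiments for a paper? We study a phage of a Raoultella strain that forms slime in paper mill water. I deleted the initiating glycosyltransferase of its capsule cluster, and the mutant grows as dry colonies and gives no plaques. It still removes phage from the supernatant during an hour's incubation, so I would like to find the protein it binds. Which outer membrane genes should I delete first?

Put the mutant's polysaccharide on a gel and test a second capsule mutant before deleting any protein genes. Dry colonies show only that bulk capsule is gone. Even without the initiating transferase, cells may retain large polymer and adsorb most phage within an hour, while an equally dry mutant binds almost none.

Extract about 10⁹ CFU each of the parent and both mutants with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse. Compare polymer sizes by 12% SDS-PAGE with alcian blue, and silver-stain LPS separately.

At matched densities, measure adsorption at 10 and 60 minutes as 100 × (1 − free titre / time-matched cell-free titre). Stop the parent's assay before progeny appear.

If binding climbs only where large polymer remains, suspect that polymer and test its identity with a specific depolymerase. If binding persists without polymer, make your protein deletions in that background. Complement the mutants too.

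The evidence comes from one Klebsiella phage and host, and other labs' results are mixed, so let these checks decide for Raoultella.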